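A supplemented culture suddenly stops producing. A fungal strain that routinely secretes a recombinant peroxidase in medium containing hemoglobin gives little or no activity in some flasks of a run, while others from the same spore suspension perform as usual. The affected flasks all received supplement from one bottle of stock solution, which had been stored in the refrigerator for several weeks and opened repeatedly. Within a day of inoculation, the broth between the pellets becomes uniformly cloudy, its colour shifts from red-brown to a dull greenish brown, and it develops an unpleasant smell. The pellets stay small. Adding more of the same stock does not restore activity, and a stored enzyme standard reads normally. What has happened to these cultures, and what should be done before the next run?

The cultures are almost certainly contaminated with bacteria from the hemoglobin stock. Pelleted fungal cultures normally leave clear broth, so rapid clouding and a bad smell indicate bacterial growth. The bacteria outcompete the fungus and degrade the hemoglobin, explaining the small pellets and greenish colour. Hemoglobin solution supports bacterial growth even in the refrigerator, and adding more simply reinoculates the flasks.

To confirm, examine the broth and stock by phase contrast at 400 to 1000 times magnification. Streak both on nutrient agar, with broth from a good flask as a control, and incubate for one to two days at 30 °C and at room temperature.

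Before the next run:

- Autoclave and discard the affected cultures and the stock. Refiltering will not restore degraded hemoglobin or remove bacterial proteases.
- Make fresh stock, centrifuge and prefilter it to prevent clogging, then pass it through a 0.22 µm filter. Autoclaving coagulates hemoglobin, so use that route only if it is already validated for your process.
- Freeze single-use aliquots at −20 °C.
- Incubate uninoculated medium with the new supplement for 48 hours beforehand, and include the same control in each run.

The spore suspension can be kept, since it performed normally elsewhere, and antibiotics should be unnecessary. If the new control also clouds, test the base medium, water and filtration setup separately.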